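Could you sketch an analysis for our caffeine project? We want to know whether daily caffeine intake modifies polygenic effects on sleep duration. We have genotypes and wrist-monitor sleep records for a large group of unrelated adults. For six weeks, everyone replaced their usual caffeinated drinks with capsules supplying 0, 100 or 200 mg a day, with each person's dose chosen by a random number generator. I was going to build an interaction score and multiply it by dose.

Your plan is right. That product can mislead when the exposure is a heritable trait whose genetic effects might be modified by the outcome. The exposure then carries a gene-by-outcome term, and the product predicts the outcome spuriously. With habitual coffee drinking, I would put intake's polygenic score in the product and test both directions. Your doses came from a random number generator, however, so neither genes nor sleep could have shaped them.

Split participants 80:20 and standardize sleep and dose. In the larger portion, fit each variant G with:

sleep ~ aG + dose + b(G×dose) + covariates.

In the smaller portion, calculate and standardize S_add = ΣaG and S_int = ΣbG. Then fit:

sleep ~ S_add + dose + S_int + S_int×dose + covariates.

Use assigned dose throughout, and include age, sex and ancestry components as covariates. Test the product with robust standard errors, since the residual spread of sleep may differ between doses. You need no reverse analysis, and a polygenic score for assigned dose would be pure noise.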